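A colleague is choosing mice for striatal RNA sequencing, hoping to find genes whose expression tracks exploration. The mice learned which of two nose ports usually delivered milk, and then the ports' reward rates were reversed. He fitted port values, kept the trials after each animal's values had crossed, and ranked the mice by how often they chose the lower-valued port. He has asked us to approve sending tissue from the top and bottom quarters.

Hold the shipment, because this ranking could yield genes associated with habit. After reversal, the lower-valued port is usually the one a mouse used to prefer, so persistent mice rank as explorers. Waiting for the crossover does not prevent this, as habits can survive dozens of trials longer. Rank the mice again by lower-valued choices on the pre-reversal plateau, when habit and value agree. Then split post-reversal lower-valued choices by port. Mice that stand out only for revisiting their former favourite may be habitual or slow to relearn, and should not be labelled explorers.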